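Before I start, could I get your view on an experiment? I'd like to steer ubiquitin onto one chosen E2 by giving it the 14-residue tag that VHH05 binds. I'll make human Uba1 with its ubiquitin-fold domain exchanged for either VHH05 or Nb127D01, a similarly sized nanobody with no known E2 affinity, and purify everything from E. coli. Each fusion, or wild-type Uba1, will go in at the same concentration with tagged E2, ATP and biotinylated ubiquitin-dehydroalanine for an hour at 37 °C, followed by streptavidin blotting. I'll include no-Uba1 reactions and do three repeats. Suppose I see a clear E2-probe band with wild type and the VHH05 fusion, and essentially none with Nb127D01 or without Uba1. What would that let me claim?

I'll trace the probe from the start. Uba1 adenylates its C terminus and takes it onto the catalytic cysteine. There it can either become trapped as a thioether or form a thioester that passes to the E2, where it can be trapped again. The blot sees biotin on these adducts. Could the probe reach the E2 directly? Unactivated dehydroalanine is a weak electrophile, and the blank no-Uba1 lane shows that route is negligible. E. coli supplies no ubiquitin E1 to contaminate the preparations.

Next I wonder whether the probe stalls in the Nb127D01 fusion because the swap has killed the enzyme. Adenylation and thioester formation take place in domains that remain intact, and the VHH05 fusion shows that the core tolerates a similarly sized nanobody at that position. The control would need a near-total defect peculiar to Nb127D01, which is unlikely for a compact, independently folding domain. The same blot should also show the high-molecular-weight Uba1-probe adduct, so I can look for activation there without another experiment. Losing the domain that recruits E2 is the much simpler explanation for the empty lane.

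Finally, the probe accumulates irreversibly on the E2 for an hour, while some is lost on Uba1. A slower enzyme could therefore give a strong band too, which limits rate comparisons but doesn't undermine a clear present-or-absent result.

I would claim that VHH05 can functionally replace the ubiquitin-fold domain for delivering this ubiquitin probe to the tagged E2 in vitro, and that an unrelated nanobody cannot, supporting recruitment through the VHH05-tag interaction. The wild-type lane shows that the tagged E2 remains competent. That is the proof of principle you want. Claiming wild-type kinetics or exclusive loading among competing E2s would go further, with the latter needing a mixture containing untagged E2s.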